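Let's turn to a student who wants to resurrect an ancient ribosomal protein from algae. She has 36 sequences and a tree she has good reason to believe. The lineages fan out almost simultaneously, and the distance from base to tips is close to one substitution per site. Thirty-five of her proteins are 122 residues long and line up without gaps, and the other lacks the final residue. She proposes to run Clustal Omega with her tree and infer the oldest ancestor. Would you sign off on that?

I would. You may remember that giving Clustal Omega or PAGAN the true phylogeny can make the root worse even as it helps other nodes. That happens in old, star-like families where insertions and deletions are frequent, something like one for every twenty substitutions. There the aligner has many gaps to place. It can pull related residues into different columns, and the ancestor can acquire residues it never had. For a family like that, we'd reach for MAFFT L-INS-i.

Now, how many gaps does she have to place? She has one, at the very end of one protein. Her family is old and her tree is bushy, but position fifty in one sequence matches position fifty in all the others. Change the program or the guide tree and you should get essentially the same columns.

So she goes ahead with Clustal Omega and her tree, then runs marginal reconstruction on that tree. All those substitutions will leave some ancestral residues uncertain, and she reports their posterior probabilities in the ordinary way.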